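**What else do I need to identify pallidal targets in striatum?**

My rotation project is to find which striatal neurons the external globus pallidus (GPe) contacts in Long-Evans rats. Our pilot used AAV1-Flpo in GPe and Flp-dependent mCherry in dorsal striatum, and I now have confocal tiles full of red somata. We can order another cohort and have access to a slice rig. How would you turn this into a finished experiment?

**Best answer**

Compare your cells' distribution across striosomes and matrix with those of GPe terminals and a conventional retrograde tracer. Red somata alone are ambiguous, because striatum projects massively to GPe and AAV1 can travel backward. However, projection size can badly exaggerate that risk, and this design appears to label mainly recipients. You can distinguish the routes because GPe boutons are roughly fivefold denser in matrix, while GPe-projecting cells are equally dense in both compartments.

1. Deliver AAV1-Flpo at 7 × 10^12 vg/mL to GPe, starting 1.3 mm posterior to bregma, 2.9 mm lateral and 5.4 mm below the cortical surface.
2. After a week, inject the reporter 1.5 mm anterior, 3.8 mm lateral and 3.6 mm deep. Allow over two weeks for expression.
3. Give comparison rats 5% FluoroGold at the GPe site at least four days before perfusion.
4. Label GPe axons separately. Verify that their boutons contain VGAT rather than VGluT1 or VGluT2, since motor cortical and thalamic axons also prefer matrix.
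5. Outline striosomes with mu-opioid receptor staining. Within the reporter's spread, pair each with an equal area of adjacent matrix.
6. Count somata and calculate F = matrix/(matrix + striosome) per rat.

A viral F near FluoroGold's, which should be about half, suggests retrograde labeling. A strong shift toward the bouton pattern supports transsynaptic spread.

Treating every labeled striosomal cell as retrograde gives a rough contamination ceiling of (1 − viral F)/(1 − tracer F). This assumes that retrograde AAV1 samples cells like FluoroGold and that the reporter works equally in both compartments, so confirm that a constitutive reporter with the same capsid labels striosomes.

Other labs report mixed results, so run these controls yourself and repeat them for any new pathway. Call the cells putative recipients until optogenetic recordings show input. Patch with cesium chloride, since potassium chloride can miss over half of these probably distal inputs.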